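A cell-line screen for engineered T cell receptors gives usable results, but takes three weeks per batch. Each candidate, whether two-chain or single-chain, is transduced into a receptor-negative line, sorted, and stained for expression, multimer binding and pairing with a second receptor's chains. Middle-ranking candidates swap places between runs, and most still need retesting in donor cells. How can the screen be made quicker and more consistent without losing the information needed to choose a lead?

I'd replace transduction and sorting with mRNA electroporation, which gives results within days once templates are ready.

1. Make mRNA from PCR templates, and electroporate equal molar amounts into one banked, CD8-positive version of your line.
2. Stain at a fixed time, around 18 to 24 hours, gating on a matched level of a co-delivered reporter.
3. Measure expression, multimer binding relative to expression, and pairing with tagged competitor chains in parallel wells.
4. Normalise to the same reference receptor in duplicate runs, and treat candidates within replicate variation as tied.
5. Take the best three or four straight into two or three donors, and choose on peptide sensitivity and killing.

First check that this separates a few known good and poor receptors. Confirm the lead virally, since transient expression can flatter weak constructs.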